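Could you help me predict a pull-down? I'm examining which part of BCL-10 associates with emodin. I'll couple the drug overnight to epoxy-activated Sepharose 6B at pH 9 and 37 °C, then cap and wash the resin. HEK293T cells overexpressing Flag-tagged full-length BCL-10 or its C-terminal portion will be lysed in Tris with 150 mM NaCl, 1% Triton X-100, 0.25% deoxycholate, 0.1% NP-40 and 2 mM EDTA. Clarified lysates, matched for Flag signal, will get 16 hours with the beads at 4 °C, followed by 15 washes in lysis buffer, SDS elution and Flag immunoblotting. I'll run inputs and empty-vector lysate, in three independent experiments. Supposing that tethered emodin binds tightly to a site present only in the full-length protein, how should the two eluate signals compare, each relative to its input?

Let's start with whether the resin could run out of sites. Epoxy Sepharose carries roughly 20–40 µmol of reactive groups per mL. Even if only 1% ends up bearing accessible emodin, 30 µL of beads gives us around 10 nmol. A few micrograms of BCL-10 is about 0.1 nmol, so we have roughly a hundredfold excess, with room for competing lysate proteins.

Next we set binding against washing. Sixteen hours is ample for capture, but 15 washes might take an hour, and detergent micelles will compete for the hydrophobic drug. A site with nanomolar affinity might release its ligand over minutes to hours. However, our assumed coupling leaves a few hundred micromolar ligand inside the beads, so released protein should usually rebind before escaping. Full-length BCL-10 also oligomerises through its CARD, allowing several attachments at once. We may lose some signal, but a tight binder should survive while unbound fragment is diluted away.

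Could BCL-10 simply stick to the beads overnight? Its CARD filaments make some background plausible, and empty-vector lysate would not reveal it. To erase the predicted contrast, though, the fragment would have to stick about as well as the full-length protein binds the drug. That is unlikely after clarification and 15 detergent washes on capped agarose. Any filament trapping would favour the full-length protein, so it would preserve the direction of the result. Capped, drug-free beads would be useful when we come to attribute an observed band to emodin.

Under your assumption, we expect a clear full-length band and a much higher eluate-to-input ratio for full-length BCL-10, with the C-terminal portion at or near background. That would be consistent with binding requiring the missing N-terminal region. We cannot predict an exact fold difference, and oligomerisation means it should not be read as an affinity ratio.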